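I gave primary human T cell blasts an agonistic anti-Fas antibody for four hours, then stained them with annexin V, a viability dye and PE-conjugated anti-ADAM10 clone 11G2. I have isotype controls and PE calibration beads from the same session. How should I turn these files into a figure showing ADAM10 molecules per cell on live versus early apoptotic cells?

A direct bead conversion could report ADAM10 as missing when it is merely hidden. Clone 11G2 can almost stop binding apoptotic T cells even as ADAM10-dependent shedding increases, probably because exposed phosphatidylserine draws its epitope against the membrane. Beads and isotypes cannot correct that.

Label your current figure "11G2 epitope accessibility." To compare abundance, sort intact annexin V-positive and annexin V-negative cells, surface-biotinylate equal numbers on ice, quench, lyse and capture with streptavidin. Compare mature ADAM10 on a denaturing immunoblot, and claim surface loss only if that signal falls too.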